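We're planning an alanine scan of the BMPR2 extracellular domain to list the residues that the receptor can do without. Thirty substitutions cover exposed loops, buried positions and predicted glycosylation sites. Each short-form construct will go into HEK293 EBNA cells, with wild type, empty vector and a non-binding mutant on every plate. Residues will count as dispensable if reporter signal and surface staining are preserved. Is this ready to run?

Your list would describe the receptor in general, although every entry would come from one laboratory stock. Established stocks can have unusual abilities or deficiencies, and with nothing to compare them against, these pass for general biology. Some official Bacillus reference strains, for instance, show none of the fatty peptides typical of their species despite carrying the genes, in some cases for unknown reasons.

Your reference is a protein-production line, and here the known risk runs towards doing too well. HEK293 EBNA can show normal signalling and surface expression for a BMPR2 variant that fails in other cells. More forgiving folding is a possible explanation, and nobody knows how often it happens. You could therefore list a needed residue as dispensable, while your non-binding control behaves perfectly.

Run the scan as a first pass, but add a confirmation stage before you start. Take every apparently tolerated substitution into endothelial cells and a liver-derived line, beginning with the buried and glycosylation positions. Keep the assay and timing the same. Correct for transfection, and calculate (variant − empty vector)/(wild type − empty vector) within each host. List a residue as dispensable only if activity holds up in both.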